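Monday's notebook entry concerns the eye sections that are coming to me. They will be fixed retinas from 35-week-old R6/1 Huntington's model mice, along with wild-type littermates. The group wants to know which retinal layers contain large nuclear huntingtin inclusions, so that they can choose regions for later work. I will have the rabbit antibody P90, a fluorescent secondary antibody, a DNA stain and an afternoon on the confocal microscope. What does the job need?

Most people would start with P90 and the DNA stain, then look for bright bodies inside nuclei. Thinking it through, I believe that is right.

I would want more if I were interpreting dark centers in formaldehyde-fixed HEK293T cells overexpressing mutant huntingtin exon 1. There, P90 gives rings around inclusions that the mouse antibody PHP9 fills, and the two must be used together before anything is said about the core.

My task is to detect large nuclear inclusions in R6/1 retina at 35 weeks. In precisely that tissue and at that age, the P90 signal overlaps with those of PHP9 and the related antibodies PHP7 and PHP8. A second clone would point me to the same large objects, and my map makes no claim about their interiors.

I will process mutant and wild-type sections side by side, identify the layers from the DNA stain and image them with the same settings. Then I will record which layers have large P90-positive inclusions within nuclei. I am going ahead with P90 alone.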